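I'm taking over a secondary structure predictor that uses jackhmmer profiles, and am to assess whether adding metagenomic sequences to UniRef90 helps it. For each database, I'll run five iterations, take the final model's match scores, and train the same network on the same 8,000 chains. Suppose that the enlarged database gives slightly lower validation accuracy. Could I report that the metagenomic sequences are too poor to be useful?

Both arms let a search feed on its own results repeatedly, and then treat the outcome as a portrait of the query. Repetition brings in ever more remote kin. Where their details differ from the query's, the portrait probably becomes less exact even as the search gets more sensitive.

The added sequences could serve as stepping stones, carrying five iterations further from my protein than they would go in UniRef90 alone. Perfectly good sequences might then lower accuracy, and I'd be rejecting a useful database over an iteration setting. I could report only that it didn't help at five iterations.

With PSI-BLAST, secondary structure prediction can worsen with each later round, and the first two profiles stacked can beat the third by a point or two. Even there, results vary between labs. For jackhmmer it's just a suspicion, and I can't assume the same best stopping point.

To settle it, I'll save the alignment from every iteration for both databases and build a profile from each. I'll train on iterations 1, 2, 3 and 5 individually, and on 1 and 2 concatenated. I'll start with raw log-odds, since a sigmoid may cost a little with PSI-BLAST. If late iterations are the trouble, early inputs should recover accuracy across several seeds. I'll then compare the databases with each at its own best validated setting.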